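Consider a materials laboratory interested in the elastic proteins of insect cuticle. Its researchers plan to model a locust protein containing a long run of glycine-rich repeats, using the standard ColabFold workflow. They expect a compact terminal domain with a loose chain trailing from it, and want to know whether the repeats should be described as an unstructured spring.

A loose chain in a prediction can be interpreted only alongside its alignment depth. Silkworm fibroin shows why. MMseqs2 aligns almost nothing to the heavy chain's first repeat domain, and AlphaFold2 draws coil, yet a Jackhmmer alignment hundreds of times deeper gives a consistent fold at low confidence. The cuticle protein may behave differently, so this is a reason to check it.

Begin by counting non-gap sequences at each repeat position. Deep MMseqs2 coverage can be used as it stands. Where coverage is thin, take an unmasked fragment of fewer than 1,000 residues, with whole domains, and run Jackhmmer on UniRef90, small BFD and MGnify. Workable filters for the merged hits are 50% minimum coverage and 20% minimum identity. Predict from both alignments with identical settings, then compare depth and pLDDT residue by residue.

A fold that emerges with depth is a candidate for experiments, since the added sequences may share only composition. Coil without coverage remains uninformative. The laboratory should offer the prediction as support for an unstructured spring only when coil persists under deep coverage.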